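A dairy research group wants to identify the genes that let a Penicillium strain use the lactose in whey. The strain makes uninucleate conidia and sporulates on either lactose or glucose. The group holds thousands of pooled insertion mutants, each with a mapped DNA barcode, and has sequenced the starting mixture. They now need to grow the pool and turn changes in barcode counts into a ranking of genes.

A quick ranking from shaken mycelium could mistake luck for lactose metabolism. To see why, model a mutant's final share as proportional to its starting share multiplied by growth, G, and chance, C. Its score is then

f = log2(final share / starting share) = log2 G + log2 C + a constant.

Because hyphae fuse and never disperse, C may overwhelm G, leaving replicate correlations around 0.1. Conidia formed on agar are separate and mixable, and correlations around 0.6 are plausible. So split fresh conidia between a reference and replicate plates, then harvest, mix, and sequence each replicate's next spore generation.

This introduces a sporulation term, log2 S. A general sporulation defect contributes similarly on 1% lactose and 1% glucose, so it largely cancels in f(lactose) − f(glucose). Average barcodes by gene, and require both f(lactose) and that difference to be below −1.5 and more than three standard errors below zero.

This mechanism is conjectural, and the expected gain may not transfer between species. Test replicate agreement and known pathway mutants before scaling up.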